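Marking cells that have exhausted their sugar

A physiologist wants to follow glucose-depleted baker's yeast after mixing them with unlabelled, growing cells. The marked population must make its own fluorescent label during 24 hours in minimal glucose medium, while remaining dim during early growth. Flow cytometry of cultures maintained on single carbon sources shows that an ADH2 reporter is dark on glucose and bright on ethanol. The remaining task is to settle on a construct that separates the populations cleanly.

A promoter's output depends on the history of the culture as well as its present carbon source. Cells maintained on ethanol are adapted to it, whereas cells that have just lost glucose may have little capacity to make protein. Although that explanation is uncertain, ADH2 can be more than tenfold dimmer after the diauxic shift in minimal medium, leaving marked cells close to background.

Promoters that begin rising before depletion are better candidates. HXT7 suits this 24-hour schedule, and SSA1 suits 48 hours. These timings rest on limited evidence and may differ in rich medium, so the choice should come from a time course of the labelling culture itself.

Integrate each reporter at a common locus with a common terminator, including ADH2 and TEF1 for comparison. In buffered medium, measure glucose, ethanol and fresh-cell fluorescence during early growth, at four-hour intervals around depletion, and at mixing time. Normalise mean fluorescence to mean scatter as N = FL / sqrt(FSC × SSC). The percentage above a parallel unlabelled culture is 100 × (N / Nref − 1). Select for a dim start and high absolute brightness at mixing.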